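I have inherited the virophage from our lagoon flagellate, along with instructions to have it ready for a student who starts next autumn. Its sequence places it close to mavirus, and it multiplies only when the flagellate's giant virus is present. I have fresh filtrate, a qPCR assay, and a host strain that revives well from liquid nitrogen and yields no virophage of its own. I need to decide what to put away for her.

Normally I would freeze filtrate, but free mavirus-like particles reportedly lose infectivity that way. The evidence is thin, so I'll test a thawed aliquot.

Meanwhile, I'll filter twice at 0.22 µm, inoculate our host without giant virus, and allow a week for integration. Then I'll clone by dilution and cryopreserve qPCR-positive carriers. She can induce thawed cells with giant virus and amplify the small harvest once in unmodified host, with giant virus and at most 0.01 infectious virophages per cell. This requires our isolate to integrate and reactivate, so I'll rehearse the recovery first.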